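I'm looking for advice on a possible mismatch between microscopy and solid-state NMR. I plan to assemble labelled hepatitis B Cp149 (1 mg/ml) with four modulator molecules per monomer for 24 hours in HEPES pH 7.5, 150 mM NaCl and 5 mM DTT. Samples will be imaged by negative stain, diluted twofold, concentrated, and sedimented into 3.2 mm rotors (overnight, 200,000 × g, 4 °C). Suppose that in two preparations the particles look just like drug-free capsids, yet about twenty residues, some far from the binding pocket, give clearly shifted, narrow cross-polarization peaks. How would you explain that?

Let's follow the protein from tube to spectrum. We start with roughly 60 µM monomer and 240 µM modulator, enough to fill the pockets if binding is reasonably tight. After 24 hours in salt, most protein should be assembled. The grid shows us its overall shape at roughly 2 nm resolution, whereas chemical shifts respond to small changes in torsion angles and hydrogen bonds.

Next we dilute and concentrate. Could we lose the drug? Twofold dilution still leaves about 120 µM in total, and bound drug travels with the capsids while some free drug passes into the filtrate. Substantial loss would also push the spectrum towards the drug-free one, so it wouldn't explain new peaks.

Then we spin, and we should ask whether this breaks the particles we imaged. Capsids sediment readily, and they generally tolerate this packing, helped by the high protein concentration and by modulators that strengthen dimer contacts. Free dimers sediment much less efficiently, and mobile material contributes little to cross-polarization. For damage to explain our peaks, much of the protein would have to convert into a different but uniformly ordered solid, in both preparations. Crushed or randomly aggregated material would more likely give broad lines or mixed populations. Narrow lines alone don't prove that shells are closed, but wholesale conversion is unlikely, and imaging a little resuspended sediment would check it easily.

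So we can read the two results as compatible. The modulator binds at the interface between dimers and produces a well-defined structural adjustment within capsids of normal overall shape. Shifts near the pocket reflect contact and local rearrangement, while distant ones, relative to identically handled drug-free capsids, most likely reflect allosteric changes in subunit conformation or packing that negative stain cannot resolve. We should map them onto the assembled lattice, since a residue far from its own subunit's pocket may lie near a neighbour's.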